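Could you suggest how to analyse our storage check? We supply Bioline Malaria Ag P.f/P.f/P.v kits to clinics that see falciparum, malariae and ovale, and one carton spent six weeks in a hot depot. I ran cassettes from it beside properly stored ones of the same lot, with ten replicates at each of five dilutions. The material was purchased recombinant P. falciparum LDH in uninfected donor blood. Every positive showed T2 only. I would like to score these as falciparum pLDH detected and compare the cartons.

A T2 band forms when antibodies on the strip capture parasite LDH bound to a coloured label. In patient blood, that LDH can come from malariae or ovale as well as falciparum, so a solitary T2 would be recorded as malaria of unresolved species. Your material contains just one parasite protein, the falciparum LDH you added. Score the bands exactly as you propose. T1 is blank because there is no HRP2, and no species confirmation is needed.

1. Set aside cassettes without a control line and report their number for each carton.
2. Use readings made within the specified time, ideally by someone unaware of the storage history.
3. Tabulate T2 positives out of valid tests at each dilution.
4. Compare the lowest concentration each carton detects consistently. Add replicates near that point if the difference is small.

Your conclusion will concern sensitivity to falciparum pLDH after hot storage. Findings on reactions with other species vary from lab to lab, so check those against PCR-typed specimens if you later evaluate patient results.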